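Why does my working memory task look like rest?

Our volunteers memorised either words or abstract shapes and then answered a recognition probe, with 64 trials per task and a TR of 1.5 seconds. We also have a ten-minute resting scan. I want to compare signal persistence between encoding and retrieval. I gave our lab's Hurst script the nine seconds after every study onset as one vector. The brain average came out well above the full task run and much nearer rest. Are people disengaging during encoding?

You would expect that result even from attentive volunteers. Stitching short, onset-locked BOLD segments together usually pushes the exponent up, often far enough to erase most of the difference from similarly segmented rest. Your comparison with the full run therefore mixes processing with cognition.

You can still separate phases and tasks if you compare stitched data with stitched data, one region at a time.

1. Extract six volumes from each study onset and concatenate them chronologically, giving 384 points per region. Repeat for probe onsets, keeping words and shapes separate.
2. Divide rest into six-volume chunks, randomise their order and keep 64.
3. Run detrended fluctuation analysis. Subtract the mean, form the running sum and split it into windows of s points. Remove a quadratic from each, then compute the root mean square of what remains, F(s).
4. Average those curves across sessions within region and condition. Choose one range of small scales where every log F versus log s plot is straight, and take the slope as H.
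5. Within each region, contrast encoding with retrieval, words with shapes, and each with chunked rest. Your brain average could hide substantial effects in, say, visual cortex.

To test the script, scramble individual volumes and look for H near 0.5. Don't expect that from scrambling chunks, which retain their internal smoothness. Also check that the spectral exponent β is near 2H − 1, allowing for nonstationarity.

The mechanism hasn't been pinned down. Stitching may disturb the trial rhythm, and the shorter fitting range may emphasise haemodynamic smoothness. I would refit your full runs on the same scales and also cut rest using your onset files, although neither control has been validated. Strongly engaged regions may show no rise.

Finally, nine seconds can include adjacent events and cannot demonstrate long-range memory. Describe your findings as relative differences in short-scale temporal structure.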